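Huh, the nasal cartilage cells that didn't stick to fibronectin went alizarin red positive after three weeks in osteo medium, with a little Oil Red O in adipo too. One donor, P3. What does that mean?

Most likely it means your non-adherent cells have some plasticity, which is common in expanded chondrocytes. By P3 they have largely dedifferentiated and can often mineralise and make a little lipid. Fibronectin also isn't specific for progenitors. In human nasal septum it can capture about half the fresh digest, and both fractions can look alike in growth and stem cell markers once cultured. That may not hold in every lab, and how well the unattached cells make bone and fat is unsettled, so check with the comparison in step 4. Any perichondrium left on the tissue can also contribute cells that expand well. One donor doesn't show that these are stem cells or that you did the selection wrong.

The alizarin red needs the most caution, because it detects calcium deposits of any origin. Medium with 10 mM β-glycerophosphate can produce mineral without bone formation, especially over dying or overgrown cells, and hypertrophic chondrocytes mineralise too.

I'd check in this order:

1. Look at the wells you have. Discrete nodules in a healthy layer are more convincing than a diffuse red film. Oil Red O should sit in round droplets inside cells, and a few tiny ones may just be lipid storage.
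2. Repeat with growth-medium controls, a cell-free well of osteogenic medium and, if available, marrow stromal cells as a positive control. A parallel well at 2 to 5 mM β-glycerophosphate reduces nonspecific precipitation.
3. Run qPCR at days 0, 7 and 21. SP7, IBSP and BGLAP support osteogenesis, while strong COL10A1 and IHH suggest hypertrophy. RUNX2 and ALPL rise in both. PPARG, FABP4 and ADIPOQ would support real adipogenesis.
4. Compare adherent, non-adherent and unselected cells from at least three donors at similar population doublings, since passage number can hide big differences in expansion. Record what proportion attaches. Extract the alizarin with 10% cetylpyridinium chloride and read at 562 nm, photographing first.

If your real question is whether fibronectin enriches progenitors, colony-forming efficiency at the earliest passage and chondrogenic pellets will tell you more than these stains. Should the fractions match there too, unselected cells are a reasonable default for making cartilage. For now, I'd report mineral deposition and limited lipid accumulation, and save "multipotent" for clonal evidence.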